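A marker earns its reputation where it was first tested, and may label other things elsewhere.

The G42 mouse line lights up fast-firing inhibitory neurons in neocortex. In piriform cortex, an olfactory area, it lights up slower cells, so anyone trusting the label expects the wrong physiology.

Likewise, killing cells through the marker CX3CR1 is meant to remove microglia, the immune cells of the brain and spinal cord. It also removes macrophages in sensory ganglia, whose contribution to pain can then be credited to microglia. Both labels admit an unintended population.

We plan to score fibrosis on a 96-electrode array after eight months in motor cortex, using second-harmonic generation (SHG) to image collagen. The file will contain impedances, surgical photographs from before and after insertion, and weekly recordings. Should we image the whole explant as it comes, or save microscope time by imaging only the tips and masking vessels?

Here collagen is the label and scar the intended target. The unintended one is normal pia, the membrane covering the cortex, which can pull away at removal and drape over the tips. Counting it inflates fibrosis, and masking vessels leaves the collagen between them. Because this tissue can also move, we must establish its former position as well as its identity. Image the whole explant and use the vessels.

1. Before cleaning, collect tiled SHG stacks and locate tissue in side views.
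2. Trace vessels in the view facing the tips.
3. Place the electrode grid on the pre-insertion photograph and overlay the mirrored traces. Matching paths indicate pia; shifted overlays should fit worse.
4. Read those electrodes' recordings, including late sessions. Large spikes support penetration, with pia displaced at removal. Poor recordings leave failed penetration possible.
5. Label coverage as pial, probably fibrotic or unresolved, and exclude pia from the fibrosis score.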